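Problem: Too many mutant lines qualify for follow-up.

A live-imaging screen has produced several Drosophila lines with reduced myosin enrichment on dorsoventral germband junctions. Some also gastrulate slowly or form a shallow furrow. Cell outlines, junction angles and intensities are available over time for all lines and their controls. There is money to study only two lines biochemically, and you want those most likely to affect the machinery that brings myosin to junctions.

Enrichment measured along a body axis depends on both polarity strength and direction. A 30° misalignment halves a projected score. Lines with a weak furrow may therefore look like strong hits merely because their bright junctions were never pulled into line.

Remedy: Rank the lines again by unprojected amplitude.

1. Align recordings at extension onset, using controls with equal reporter dosage and imaging.
2. Fit I(θ) = m + a·cos2θ + b·sin2θ per cell and frame, taking θ from the anteroposterior axis.
3. Compute A = √(a² + b²) cell by cell. Pooling the coefficients first brings the alignment error back.
4. Estimate each line's noise floor by permuting intensities within cells.
5. Compare A and dA/dt, with confidence intervals across embryos.
6. List misalignment, |½·atan2(−b, −a)|, in a separate column.

Fund the two lines with the clearest deficits in amplitude or its growth. Normal amplitude with poor alignment suggests altered tissue mechanics, though a subtle recruitment defect remains possible. Published evidence is mixed, so compare both rankings to see whether rotation matters in your screen.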